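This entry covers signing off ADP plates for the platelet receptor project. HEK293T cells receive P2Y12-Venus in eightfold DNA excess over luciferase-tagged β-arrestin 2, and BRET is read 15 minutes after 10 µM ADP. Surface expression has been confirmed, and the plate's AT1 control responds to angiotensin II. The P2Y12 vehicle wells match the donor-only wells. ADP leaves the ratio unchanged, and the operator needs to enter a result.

1. Calculate acceptor emission over donor emission, and subtract the donor-only ratio from the vehicle ratio. This comes first because an overexpressed, constitutively active receptor such as P2Y1 can bind arrestin in advance and hide an agonist response. That produces an elevated baseline, which an inverse agonist lowers.

2. Note that the net baseline here is zero, and retain the standard DNA ratio. There is no sign of prior recruitment, so diluting the receptor has no hidden response to uncover.

3. Compute ΔBRET as the ADP ratio minus the vehicle ratio, and average across independent transfections. Give a confidence interval so that readers can see how small a response could have been missed.

4. File the donor counts, surface expression and AT1 control with the result. They show that the receptor was present and that the assay could detect recruitment.

5. Enter "no detectable ADP-induced β-arrestin 2 recruitment under these conditions." Name the construct, cell line and read time, because the finding does not establish how P2Y12 behaves in platelets or whether it activates G proteins.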